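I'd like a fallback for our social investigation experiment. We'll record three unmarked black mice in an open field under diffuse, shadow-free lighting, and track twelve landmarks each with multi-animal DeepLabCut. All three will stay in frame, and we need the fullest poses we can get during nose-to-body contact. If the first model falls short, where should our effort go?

People often blame shadows when dark mice track badly, but your lighting removes that concern.

What remains is the job of deciding whose parts are whose among touching bodies. Any system that pieces individuals together can stumble there, probably discarding what it can't confidently place. For you, that means noses missing just as they reach a partner, and investigation times that come out short. Further labeling buys very little.

A single-animal project with separate parts for each mouse can get more of those points right, provided the mice look different. Yours don't, so add the difference to the video. Run a multi-animal tracker with about six points per mouse, since two can fail. Correct its identity swaps, then draw two points on each mouse in its own color. Markers that are right 70–80% of the time may be enough.

Next, create a project with `multianimal=False` and 36 parts named by color and landmark. Label contact-rich frames in rounds of about 200 until held-out accuracy plateaus, and use the marked videos for both training and prediction.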